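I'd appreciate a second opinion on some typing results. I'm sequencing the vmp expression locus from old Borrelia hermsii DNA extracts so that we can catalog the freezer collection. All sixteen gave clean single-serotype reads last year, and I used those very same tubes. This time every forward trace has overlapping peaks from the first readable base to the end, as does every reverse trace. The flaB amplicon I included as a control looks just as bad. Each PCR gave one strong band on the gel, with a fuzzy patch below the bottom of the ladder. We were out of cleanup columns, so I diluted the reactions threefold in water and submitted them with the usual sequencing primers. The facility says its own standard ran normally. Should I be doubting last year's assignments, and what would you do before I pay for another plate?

No, last year's assignments should stand. This looks like PCR primer carryover from skipping the cleanup. The fuzzy patch is leftover primer or primer dimer, and a threefold dilution leaves enough of both primers to sequence from both ends at once. The flaB result is the giveaway, because a serotype mixture wouldn't affect that conserved gene.

Before paying for a plate, I'd do this:

1. Clean up the remaining product from two vmp reactions and flaB. Without columns, add 2 µL ExoSAP-IT to 5 µL product, then incubate for 15 minutes at 37 °C and 15 minutes at 80 °C. Magnetic beads at about 0.8 volumes are better if the patch is dimer, which survives ExoSAP.
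2. Submit those as individual reactions at the facility's requested concentration, with exactly one primer per tube. Use fresh primer dilutions to exclude an accidentally premixed pair.
3. If the reads are clean and match last year's, process the rest the same way.

If they're still mixed, gel-purify the band, or repeat the PCR with less primer (0.1 to 0.2 µM) and clean that up. Only if flaB comes back clean while a vmp trace stays mixed would I consider multiple serotypes in that extract. In that case, expect the read to start clean in any shared expression-site sequence and turn mixed where the variants diverge.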